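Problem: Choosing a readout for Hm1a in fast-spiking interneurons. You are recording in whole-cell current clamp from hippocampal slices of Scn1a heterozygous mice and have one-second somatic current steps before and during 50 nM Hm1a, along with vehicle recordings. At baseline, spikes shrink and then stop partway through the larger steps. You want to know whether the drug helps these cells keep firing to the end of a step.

Count the spikes in the steps you already have. Long steps can miss a sodium channel activator when its effect lies in turning borderline synaptic inputs into spikes, and that case calls for a fixed synaptic stimulus set to about 50% firing. Your cells, however, already fail during the step, and that failure is what you hope to correct, so the protocol tests it directly. Plot spike count against current before and during Hm1a, note when the last spike occurs, and compare the paired changes with vehicle. More spikes late in the large steps indicate improved sustained firing.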